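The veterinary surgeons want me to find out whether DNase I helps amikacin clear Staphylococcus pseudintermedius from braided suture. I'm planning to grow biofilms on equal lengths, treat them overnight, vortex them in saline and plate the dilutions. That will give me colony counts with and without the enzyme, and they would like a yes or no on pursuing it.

A wrong "no" is what I most need to prevent. This species grows in clusters, and vortexing may leave many intact. Eight live cells stuck together give me one colony, whereas just two survivors lying apart give me two. Better killing could look worse.

In plasma clots containing S. aureus and P. aeruginosa, DNase I raises the staphylococcal count even with antibiotic present, probably through this sort of separation. Suture is a different model, but the controls cost little, so they go in.

First, I need four groups: untreated suture, DNase I only, amikacin only, and the pair together. The second tells me whether the enzyme moves counts by itself. It can't distinguish separation from multiplication, so I won't use it as a blank to subtract.

Second, cells that leave the thread may still be alive. I'll keep the soak and the rinses, wash their cells clear of amikacin, and add them to what I recover from the suture. My unit will be the total for the whole piece.

Third, I'll look at the direction of the result. A combination total clearly beneath amikacin's earns a yes, because breaking clusters couldn't produce that.

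Fourth, anything equal or higher has to wait for a test of my processing. I'll prepare a washed suspension from a piece that got no enzyme and divide it in two. One part gets a few minutes of DNase I, too short for growth, and the other gets the same time in buffer. I'll put each under the microscope and onto agar.

Should both remain clumpy, I'll try harsher dispersal and look again. Should the enzyme give smaller clumps and more colonies, vortexing is undercounting. My first attempt at a fix will be mild sonication of washed samples from all groups, with a before-and-after count on dispersed cells to rule out damage, and I'll answer from suspensions whose clumps match. Should both parts have hardly any clumps and similar counts, the original result probably stands, and I'll tell the surgeons no for this regimen.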